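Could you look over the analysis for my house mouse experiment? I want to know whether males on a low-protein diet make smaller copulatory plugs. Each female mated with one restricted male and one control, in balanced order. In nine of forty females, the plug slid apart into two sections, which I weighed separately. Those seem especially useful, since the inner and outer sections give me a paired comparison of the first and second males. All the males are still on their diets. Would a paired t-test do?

I would base the diet comparison on fresh single matings, because your sections may not correspond to your males. In bank voles, the inner section of a cleanly divided plug can contain both males' protein, with only part of the second male's deposit lying behind it. If mice do likewise, your pairs credit the first male with material his rival made, and no balance can tell you how much. The vole evidence is limited and gives no mixing rate for mice, so establishing that would require isotope labelling one male of each pair.

Keep the positions, weights and totals for those nine females, but set both individual masses to missing and report the nine exclusions. They can still contribute to a retention analysis, marked as unconfirmed.

Next, rest every male for at least a week on his assigned diet. Pair him with an unmated female, allow one ejaculation, and weigh the entire plug. Compare diets using these weights.

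If some males will not mate, seminal vesicle mass is an alternative, provided it predicts single-mating plug mass in your mice on both diets.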